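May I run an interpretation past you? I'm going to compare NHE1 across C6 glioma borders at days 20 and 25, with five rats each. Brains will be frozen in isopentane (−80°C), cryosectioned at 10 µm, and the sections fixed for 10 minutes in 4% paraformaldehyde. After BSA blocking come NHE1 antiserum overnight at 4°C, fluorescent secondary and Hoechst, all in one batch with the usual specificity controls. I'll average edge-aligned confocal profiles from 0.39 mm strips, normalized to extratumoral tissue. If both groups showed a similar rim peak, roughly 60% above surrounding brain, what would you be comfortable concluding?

I'd be comfortable saying that NHE1 immunoreactivity is enriched at the tumor rim, about 60% above surrounding brain, and that the pattern is present by day 20 and still there at day 25.

Staining everything in one batch with specificity controls and normalizing to extratumoral tissue takes care of the main technical variation. I do ask myself whether tumor and brain could shrink differently and bunch material up at the boundary. But how much would that take? To raise signal 1.6-fold by packing alone, the rim would have to lose nearly 40% of its area relative to its neighbors. You're freezing the brains, then briefly fixing thin sections that are ordinarily already stuck to glass, so there's little opportunity for that much lateral movement. Loss of thickness wouldn't add protein per unit area, and distortion on that scale would show up as folds or tears. I don't think shrinkage is a credible source of a peak that recurs across ten animals.

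As for the time comparison, the rat is your unit, and five per group could miss a modest change. So I'd describe the peaks as similar and give the confidence interval for their difference. The staining measures protein distribution, which leaves exchanger activity and the contributing cell types as separate questions. Still, a persistent band of NHE1 at the growing edge is a sound finding, and it fits a role for acid extrusion there.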